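Courtship screens in fruit flies are meant to find chromosome segments that shift mate preference. Yet hybrid males carrying an influential segment from another species may still refuse all its females, probably because any of several cues suffices for rejection. Offering hybrid females, a less objectionable choice, can expose the shift.

When a fraction of the usual cause produces the whole effect, even a large change goes unrecorded. Consider a case from bacterial genetics.

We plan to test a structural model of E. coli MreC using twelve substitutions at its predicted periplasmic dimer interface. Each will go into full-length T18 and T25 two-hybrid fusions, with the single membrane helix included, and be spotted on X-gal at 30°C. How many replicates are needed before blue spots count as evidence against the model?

The question assumes that color fades as binding weakens. If weak binding already gives full color, replicates merely repeat an uninformative result. The substitution corresponds to the fly's chromosome segment, and the blue spot to unwavering rejection. Anchored MreC can stay strongly positive despite real defects, perhaps because the membrane concentrates the fusions or native partners bridge them. A correct model could thus be discarded.

Change the construct before choosing a replicate number. The more discriminating test here uses the periplasmic domain alone, expressed in the cytoplasm. Fuse T18 and T25 to the N-terminus of residues 33–367, add no signal peptide, and put each substitution in both fusions. Establish that the wild-type domain signals strongly against empty vectors, then spend the replicates on comparing mutants beside it. Immunoblot the negatives to exclude degradation, and do not let a blue full-length spot overrule a defect in the isolated domain.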